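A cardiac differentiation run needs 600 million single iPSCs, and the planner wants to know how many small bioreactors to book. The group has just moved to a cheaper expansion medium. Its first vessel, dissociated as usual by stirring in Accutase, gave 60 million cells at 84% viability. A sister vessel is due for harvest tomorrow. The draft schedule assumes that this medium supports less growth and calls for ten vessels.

Yield equals cells grown times fraction recovered. Viability cannot separate these factors, because lysed cells go uncounted. After a medium change, stirred digestion may lose half unnoticed.

Tomorrow, sample the fully suspended culture first and digest that sample without stirring for the same time. Its density, corrected for concentration, times the remaining culture volume gives cells grown, G. Recovery is harvested cells divided by G.

If recovery is one half, fixing the harvest could halve the booking. With enzyme times matched, suspect shear, though that remains unproven. Test gentler dissociation, and schedule with the old medium meanwhile.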